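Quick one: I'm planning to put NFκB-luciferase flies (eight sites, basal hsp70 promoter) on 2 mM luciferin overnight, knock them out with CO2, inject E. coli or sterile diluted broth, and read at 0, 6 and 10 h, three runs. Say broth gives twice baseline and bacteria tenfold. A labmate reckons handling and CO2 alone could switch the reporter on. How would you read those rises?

I'll start by setting the sizes side by side. If baseline is one unit, broth adds one and bacteria add nine. Both groups get the same CO2, handling and needle, so those together account for about one unit at most. To explain the bacterial rise, they would have to act roughly nine times more strongly in identically handled flies. Minutes of anaesthesia are also short beside a six-hour wait, and the basal hsp70 promoter normally lacks the heat-shock elements that make the full promoter stress-responsive.

Could the substrate run out? A fly eats roughly a microlitre or two a day, which at 2 mM supplies a few nanomoles of luciferin. Even a million photons per second for ten hours would consume under a picomole. Excretion matters more, so I'd keep luciferin available throughout, but falling substrate would shrink the rises rather than create them.

I also wonder about time zero, because luciferase needs oxygen and ATP, and flies still under CO2 could read low. A halved baseline could produce the broth rise, but recovery takes only minutes, and the error would cancel between groups read at the same later time.

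I'd read the tenfold rise as real, bacterially driven NFκB activation, most likely through Imd and Relish, at about fivefold over the matched broth control. The twofold rise is the background of the whole procedure, probably mostly wounding and broth components. Your labmate could be right about part of that small rise, and you'd only need uninjected, CO2-treated flies if you wanted to attribute it specifically to injury.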